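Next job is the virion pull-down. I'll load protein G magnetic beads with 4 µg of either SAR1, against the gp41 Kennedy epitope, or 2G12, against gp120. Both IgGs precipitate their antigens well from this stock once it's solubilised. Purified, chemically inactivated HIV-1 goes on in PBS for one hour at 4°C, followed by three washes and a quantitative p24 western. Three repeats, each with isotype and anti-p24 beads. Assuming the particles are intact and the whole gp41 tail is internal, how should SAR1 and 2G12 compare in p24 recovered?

Let's start with what puts p24 on a bead. The capsid is inside the particle, so we recover it when an antibody grips something on the outside and holds the whole virion through the washes. 2G12 recognises exposed glycans on gp120, so it has a handle. With an intact membrane and an internal tail, SAR1 cannot reach the Kennedy epitope, however well it works after solubilisation.

Could 2G12 fail too? HIV-1 carries only around ten spikes per particle, gp120 can be shed, and inactivation can damage epitopes. However, precipitation from this same stock shows that the 2G12 epitope has survived. That does not prove all the gp120 is still attached, but erasing capture would require most particles to be stripped, or enough free gp120 to fill the beads. Purification removes most free protein, and 4 µg of IgG is about 27 pmol, which is substantial capacity. A few spikes are enough to hold a particle on a densely coated bead, and an hour in cold PBS is gentle. We may get only partial recovery, but it should be measurable.

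Could SAR1 bring down p24 anyway? Virions stick to beads to some extent, but the isotype beads measure that. Broken particles could expose the tail, but we have assumed intact ones, and the anti-p24 beads give us a check on accessible capsid protein. Neither gives us a reason to expect specific SAR1 capture here.

So we expect 2G12 to recover clearly more p24 than SAR1, with SAR1 at about the isotype background. The anti-p24 beads should also be near background, apart from any residual free p24. We should express each as a fraction of input, without expecting 2G12 to recover all of it.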